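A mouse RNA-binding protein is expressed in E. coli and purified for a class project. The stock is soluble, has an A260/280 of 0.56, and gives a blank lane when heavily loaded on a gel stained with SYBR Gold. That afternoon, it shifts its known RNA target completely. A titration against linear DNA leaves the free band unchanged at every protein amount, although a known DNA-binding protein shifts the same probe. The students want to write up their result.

**Question 1. When can a result like this conceal real DNA binding?**

It can do so when bacterial RNA remains attached to the protein, as can happen even after boiling in SDS and gel purification. The RNA probably blocks the binding surface. One would then compare RNase-treated and mock-treated samples, include DNA with RNase alone, and confirm that the treated protein was soluble and free of RNA.

**Question 2. Does that explanation fit this stock?**

No, because the stock has no appreciable nucleic acid. RNA absorbs strongly at 260 nm, so enough to occupy much of the protein would push the ratio well above 0.56. The blank lane agrees, since SYBR Gold detects RNA sensitively. Nuclease treatment or further chromatography would have nothing useful to remove.

**Question 3. What should the students write?**

They should read the titration normally and state that the protein did not detectably bind this DNA in this buffer, up to the highest concentration used. Their positive controls show that the protein is active and the assay works. Other DNA sequences and structures remain untested.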